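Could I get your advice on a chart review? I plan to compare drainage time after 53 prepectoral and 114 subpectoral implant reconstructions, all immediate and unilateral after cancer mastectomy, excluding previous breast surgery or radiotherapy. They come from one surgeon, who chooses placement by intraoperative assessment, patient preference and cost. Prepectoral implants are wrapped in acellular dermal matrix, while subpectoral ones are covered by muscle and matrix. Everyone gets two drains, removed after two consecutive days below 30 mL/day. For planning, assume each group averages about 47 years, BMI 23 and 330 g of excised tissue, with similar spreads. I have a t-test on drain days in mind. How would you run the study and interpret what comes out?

With one surgeon, two drains each and a fixed removal rule, drain days should mean the same thing in both groups. My first question is whether the lack of randomisation could manufacture a difference, since older or heavier patients and larger mastectomies tend to drain longer. For that to happen, the groups would have to differ in those respects, and yours have the same averages and similar spreads. Even if each extra 100 g added roughly a day, a 20 g imbalance would contribute only a fifth of a day. Those factors won't explain a meaningful gap.

I'd define the outcome in advance as days from surgery to removal of the last drain, include every consecutive eligible patient, and extract the charts on a standard form. Tabulate the baseline characteristics, axillary procedure and recorded reason for placement, so readers can see who received which operation.

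Each patient contributes one observation, and although drain days are usually right-skewed, 53 and 114 patients are enough for a comparison of means. If the standard deviation is roughly four days, the standard error of the difference is about 0.7 days. That gives a 95% confidence interval of about ±1.3 days and around 80% power for a two-day difference.

As for interpretation, the matrix coverage is part of each technique, so you are comparing the two operations as this surgeon selects and performs them. A clear difference means one is associated with earlier drain removal, beyond anything age, BMI or tissue weight explains. A narrow interval around zero means they drain for much the same time.

So go ahead with the t-test, using Welch's version, and report the mean difference in days with its confidence interval, alongside each group's median and range.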